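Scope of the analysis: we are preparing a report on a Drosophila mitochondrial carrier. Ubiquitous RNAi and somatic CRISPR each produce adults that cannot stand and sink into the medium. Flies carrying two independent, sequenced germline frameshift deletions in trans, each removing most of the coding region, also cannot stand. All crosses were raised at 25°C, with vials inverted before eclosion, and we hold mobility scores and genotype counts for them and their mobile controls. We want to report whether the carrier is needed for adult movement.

Compare the mobility of the deletion flies with that of their controls, and make this the primary result. For each genotype, divide immobile adults by all adults recovered and report the proportion with a 95% confidence interval. Show individual vials, and estimate the difference from controls with vials as the replicates. Then compare genotype counts with Mendelian expectations and control crosses to see whether some animals also die before adulthood.

Matching RNAi and somatic CRISPR results can mislead when they are the only evidence, because each reagent can sicken flies through its own side effects. Here, trans-heterozygous germline nulls already show the same defect at the same temperature. The usual reading therefore holds, and we will state that the carrier is required for normal adult movement, with the two knockdown approaches as supporting evidence.

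We will not run the reagents in the null background, since that experiment serves to explain why nulls are healthy when knockdowns are sick. A rescue transgene would strengthen the report, but the analysis can proceed now.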